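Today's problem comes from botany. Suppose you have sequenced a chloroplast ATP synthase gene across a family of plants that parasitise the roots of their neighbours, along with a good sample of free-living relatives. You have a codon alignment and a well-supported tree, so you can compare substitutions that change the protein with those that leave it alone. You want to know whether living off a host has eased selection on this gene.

You could mark every parasite as test in RELAX, but they would all share one exponent, K. A single lineage can pull it significantly above 1, meaning intensified selection, while another, equally parasitic, is significantly relaxed. A tiny p-value offers no protection.

So choose the family's main branches in advance. Test each, internal branches included, against the same explicitly named free-living reference, leaving the remaining parasites unlabelled. Correct for multiple tests, then see which side of 1 each K falls on. If they disagree, report them individually and make no family-wide claim.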